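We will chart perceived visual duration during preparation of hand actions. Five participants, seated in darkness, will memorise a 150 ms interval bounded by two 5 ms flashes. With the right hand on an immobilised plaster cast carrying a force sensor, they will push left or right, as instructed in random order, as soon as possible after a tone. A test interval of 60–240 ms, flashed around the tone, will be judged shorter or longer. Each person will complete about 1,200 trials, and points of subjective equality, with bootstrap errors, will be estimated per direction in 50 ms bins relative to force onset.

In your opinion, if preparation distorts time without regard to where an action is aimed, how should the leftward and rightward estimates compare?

Comparing a test with a memorised standard is a method built for stationary observers judging clearly separate markers. It relies on visible flashes, a reasonably stable reference and equivalent sensory input across conditions. An isometric push in darkness preserves these well, since the hand neither travels nor provides visual motion. The shortest flash pairs may be harder to resolve, and the remembered 150 ms may drift, but random ordering shares both effects between directions.

Aligning to movement onset adds the assumption that a given bin represents a comparable stage of each action. Leftward and rightward pushes use different muscles, so one could be slower or more forceful. A slower push would also place the tone, which can itself distort the interval, earlier relative to force onset. However, a plausible latency difference is roughly 10–20 ms, well under one bin. If the point of subjective equality changed by an illustrative 20 ms per 100 ms, that mismatch would produce only 2–4 ms of separation. With 600 trials per direction spread over perhaps eight bins, each estimate rests on about 75 trials and has an uncertainty of roughly 5–10 ms. Effort would matter only if the pushes differed substantially and perceived duration depended steeply on force. Nothing here suggests that combination, and the sensor records allow both force and latency to be compared.

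If preparation distorts time regardless of aim, the leftward and rightward estimates should therefore coincide within error in each bin. Both may depart from 150 ms as force onset approaches, rising if the test seems compressed and falling if it seems expanded, but with the same sign, size and time course. Their difference should scatter around zero, most widely in the sparse outer bins. A consistent separation, especially shifts of opposite sign, would count against direction independence.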